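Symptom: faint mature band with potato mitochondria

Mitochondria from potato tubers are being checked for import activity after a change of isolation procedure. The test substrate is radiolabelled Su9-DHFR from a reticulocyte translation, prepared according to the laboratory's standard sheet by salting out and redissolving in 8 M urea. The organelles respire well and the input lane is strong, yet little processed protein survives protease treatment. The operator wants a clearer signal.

A strong presequence has been taken out of its lysate before import. Although urea unfolds DHFR, this preparation can reduce Su9-driven import, probably by stripping away cytosolic targeting factors. Rule this out before blaming the mitochondria.

Split a fresh translation, leaving half untreated and undiluted, and prepare the other half as before. Prewarm and energise the mitochondria in your usual plant import buffer. Add equivalent shares of precursor last, starting with 1% by volume for the lysate, and mix immediately. Stop by tenfold dilution into ice-cold isotonic buffer, then digest with 100 µg/ml proteinase K for 30 minutes on ice. Include controls without membrane potential, since folded DHFR can resist digestion.

Keep whichever preparation gives more absolute protected mature signal, and titrate it to a plateau. The effect is known from yeast mitochondria, so this comparison is needed for potato. If both remain faint, spin diluted precursor without mitochondria at 30,000g for 15 minutes to detect aggregation. Reserve urea for substrates that demonstrably gain from it.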